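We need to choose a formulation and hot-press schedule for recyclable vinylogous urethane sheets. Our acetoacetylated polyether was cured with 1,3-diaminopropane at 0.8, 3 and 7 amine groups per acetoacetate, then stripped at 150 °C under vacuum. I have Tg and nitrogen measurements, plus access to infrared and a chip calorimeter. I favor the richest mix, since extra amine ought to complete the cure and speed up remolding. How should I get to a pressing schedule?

Settle the feed first, because the richest mix may sacrifice both heat resistance and remolding. Excess diaminopropane leaves many molecules bound at one end, and these can apparently add to their own enamine. The aminal formed survives stripping and connects no chains, so Tg climbs until roughly stoichiometry and then drops.

1. Count the possible ring. A spacer of n atoms gives n + 3 ring atoms, a favorable six in your case. Switch to a longer diamine if its Tg is adequate. Other 1,3-diamines and 1,2-diamines are suspect by analogy.

2. If you keep diaminopropane, start at 1.0–1.2 amine groups per acetoacetate. Your feeds skip the likely maximum, so sample closely from 1 to 2.5. Include a long ether diamine control, which should plateau.

3. Take infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace those at 1739 and 1714 cm⁻¹. A returning 1739 band with another near 1238 suggests aminal, whereas unreacted acetoacetate also shows the 1714 ketone band.

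4. Record Tg and the transition's width. It may be unusually broad, and pressing must take place above all of it.

5. Judge crosslinking by swelling or rubbery modulus. Nitrogen can look stoichiometric even when Tg has fallen.

6. Test exchange on the chip. Cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and seek a second endotherm above the glass transition. For each event at absolute temperature T and heating rate β, plot ln(β/T²) against 1/T. The slope is −Ea/R. Expect exchange to have a much lower barrier than the glass transition. Its signal may disappear at large excess.

Choose a feed that retains both crosslinking and exchange, use its exchange barrier to scale trial pressing times between temperatures, and confirm by remolding a sheet. The aminal account rests on indirect evidence from one polymer, so let your own measurements set the limits.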